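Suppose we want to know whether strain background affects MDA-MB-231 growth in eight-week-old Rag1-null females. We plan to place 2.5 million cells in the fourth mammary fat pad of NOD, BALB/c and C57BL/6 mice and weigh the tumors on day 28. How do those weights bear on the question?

Each tumor grows in one strain at one location, so write:

Mean log weight = baseline + strain + site + strain-by-site interaction.

Subtracting two strains at one site leaves their strain and interaction differences inseparably combined. That matters here: NOD supports larger flank tumors than C57BL/6, while the fat pad shows no detectable gap. Switching to the flank alone also falls short, because the effect of stromal integrin α11 is detectable only in the fat pad. Therefore, implant both sites in separate females with matched procedures, test the interaction term, and confine any null to its site.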